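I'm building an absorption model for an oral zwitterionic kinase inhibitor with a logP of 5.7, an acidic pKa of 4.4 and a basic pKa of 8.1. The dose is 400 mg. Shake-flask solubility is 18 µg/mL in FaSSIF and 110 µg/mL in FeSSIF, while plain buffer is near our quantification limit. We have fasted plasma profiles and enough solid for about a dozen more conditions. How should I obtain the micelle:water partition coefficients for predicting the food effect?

Spend the solid on finding out what fatty acid does to your compound. Both of your media lack it. Oleic acid can remove about half of a lipophilic zwitterion's fasted solubility, so your present values could yield too much fasted exposure and too small a food effect.

1. Make fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with 15 and 3.75 mM. Make a second version of each containing oleic acid and cholesterol: 0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 mg/mL fed. Combine ethanolic stocks, evaporate, and redisperse in phosphate buffer, or acetate for pH 5.

2. Measure both fasted versions at pH 6.5 and both fed versions at pH 5, 6.5 and 7. The lipids may lower fed solubility at one pH and raise it at another. Record final pH and leave assay room for fivefold changes either way.

3. Use leftover conditions for oleic acid alone or additional pH values. Limit buffer blanks, and test the model's sensitivity to your uncertain intrinsic solubility.

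4. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are the neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B the bile salt molarity, and W is 55.6 M. Fit the standard and supplemented pairs separately, beginning with fasted pH 6.5 and fed pH 5. Nothing in this equation represents composition, so do not pool them.

5. Inspect residuals, particularly the fasted one, and use the other pH values to locate failures.

6. Simulate fasted and fed dosing with each set. Prefer the supplemented set for now, but the evidence is narrow, so test it against your fasted profiles. Fed agreement cannot validate the coefficients if fed absorption is permeability-limited.

7. Compare cell permeability in fasted and fed media at matched pH, below saturation. If more micelles increase it, consider driving absorption with total concentration instead of free.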